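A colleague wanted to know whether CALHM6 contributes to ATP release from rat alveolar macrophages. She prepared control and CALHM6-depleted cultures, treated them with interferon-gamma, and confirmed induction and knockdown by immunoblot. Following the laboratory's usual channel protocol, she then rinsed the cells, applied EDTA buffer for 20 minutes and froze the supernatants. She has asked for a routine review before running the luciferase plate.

These samples risk a false negative. Chelation suits CALHM1, but it does not draw detectable ATP through CALHM6, however convincing the blot. The likely explanation is that most CALHM6 waits inside the cell until activation brings it to the surface.

I recommend repeating the collection with resting cells at equal densities, in culture medium with normal calcium and magnesium and no EDTA. She should add 50 µg/ml poly(I:C) and 100 ng/ml LPS along with 1 mM ARL 67156, which slows ATP degradation. Unstimulated wells of each culture need the inhibitor too. The plate should then stay at 37°C for three hours, since any rinse would throw away the signal.

The quantity to report is the stimulated-minus-unstimulated difference in control cells, less that difference in depleted cells. She should use nanomolar standards in matching medium and measure LDH, because slight lysis could pass for release.

These conditions rest on limited work in mouse cells, so a pilot time course in her rat cultures should come first.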